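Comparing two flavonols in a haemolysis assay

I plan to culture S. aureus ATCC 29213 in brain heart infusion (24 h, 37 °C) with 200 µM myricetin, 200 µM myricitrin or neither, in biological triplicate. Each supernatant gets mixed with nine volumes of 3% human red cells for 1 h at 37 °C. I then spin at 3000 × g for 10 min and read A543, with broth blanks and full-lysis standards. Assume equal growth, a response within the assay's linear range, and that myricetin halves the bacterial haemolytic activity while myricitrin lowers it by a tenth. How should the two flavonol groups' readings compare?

I am reading released haemoglobin, so I need to ask what else differs between these tubes. The flavonols travel with the supernatants, and plain broth blanks will not cancel their colour. Myricetin in particular can oxidise to brownish products during a day in broth. However, both parent compounds absorb mainly below 400 nm, and the tenfold dilution leaves at most 20 µM. Even allowing the products a rough extinction coefficient of 1,000 M⁻¹ cm⁻¹ at 543 nm, I get only 0.02 absorbance units. Full lysis of this suspension corresponds to several units per centimetre before any dilution for reading, so colour would matter only if haemolysis were very slight.

Could carried-over myricetin instead oxidise haemoglobin and lower its absorbance relative to the lysis standard? The suspension contains roughly 500 µM haem, against at most 20 µM flavonol, much of the myricetin probably having already oxidised. Erasing or greatly enlarging the expected gap would require extensive conversion within an hour, which seems unlikely. Direct protection of the cells at this dilution could bear on the mechanism, but I have no reason to add it to the activity changes already assumed.

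I therefore expect the myricetin group to read clearly lower. After blank subtraction, it should give about 50% of the untreated A543, against about 90% for myricitrin, a ratio of roughly 0.56. If the untreated culture reads 0.80, I would expect about 0.40 with myricetin and 0.72 with myricitrin.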